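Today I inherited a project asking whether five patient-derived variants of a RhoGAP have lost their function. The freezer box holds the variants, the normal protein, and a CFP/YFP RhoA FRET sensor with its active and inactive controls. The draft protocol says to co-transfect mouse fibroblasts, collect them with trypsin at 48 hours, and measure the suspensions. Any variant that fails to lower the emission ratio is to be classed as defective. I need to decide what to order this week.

I can only recognize a defective GAP if a working one has some signal to remove. That makes the harvest my main worry. Trypsinization alone takes overexpressed TC10 sensor from nearly maximal to baseline in HEK293T cells. If RhoA behaves similarly here, every variant will look dead, however consistently I handle them.

I don't know that it does, so I will first compare attached and trypsinized fibroblasts. With R as the blank-subtracted 527/475 nm emission ratio under 433 nm excitation, I will calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, using identically prepared mutants. I need a value near one.

My default is to keep the cells attached, so I am ordering coated glass-bottom plates. I will fix with 3.7% formaldehyde for 15 minutes, wash in PBS and read from below, checking fixation against live wells. Across at least three transfections, the normal protein must lower R, and an unrelated GAP must not, before I classify any variant. If suspensions read low, I will save that preparation for future GEF work.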